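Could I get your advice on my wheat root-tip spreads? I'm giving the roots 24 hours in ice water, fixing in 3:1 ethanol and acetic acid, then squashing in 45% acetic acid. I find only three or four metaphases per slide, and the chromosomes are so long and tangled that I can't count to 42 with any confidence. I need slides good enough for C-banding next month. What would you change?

I'd change the pretreatment first, since long chromosomes and few metaphases suggest weak arrest. Keep the vials buried in melting ice at 0 to 1°C, and compare 24 and 28 hours against 0.05% colchicine (toxic, so wear gloves) for three hours at room temperature. Choose the mildest treatment that separates all 42, because overcondensed chromosomes lose bands.

If metaphases stay scarce, suspect the roots. Take vigorous ones 1 to 2 cm long, grown at 22 to 25°C, and squash only the millimetre or so behind the cap.

Soften in 45% acetic acid for a few minutes, tap the cells apart, warm gently and press hard without sliding. Avoid hot HCl maceration, which can spoil C-banding. Screen under phase contrast, then freeze the best slides to lift their coverslips.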